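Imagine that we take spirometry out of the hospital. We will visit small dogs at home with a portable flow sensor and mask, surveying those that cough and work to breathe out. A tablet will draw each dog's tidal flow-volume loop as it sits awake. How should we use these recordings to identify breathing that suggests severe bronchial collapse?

Put time on the horizontal axis. At home as in hospital, small dogs with severe bronchomalacia and expiratory effort blow out quickly and then taper for most of the exhalation. That taper shifts hardly any air, so you see no scoop.

Ask what fraction of expiration follows the fall below 25% of peak flow. Then take the area under remaining volume against time, as a percentage of tidal volume times expiratory time. These dogs have high fractions and small areas. Program the tablet to show both, and refer dogs with that pattern for diagnostic bronchoscopy.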